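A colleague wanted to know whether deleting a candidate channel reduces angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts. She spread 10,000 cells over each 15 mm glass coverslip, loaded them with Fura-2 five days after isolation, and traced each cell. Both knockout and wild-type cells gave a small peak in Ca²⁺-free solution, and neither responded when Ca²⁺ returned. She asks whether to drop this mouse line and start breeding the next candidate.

Spreading cells thinly makes tracing easy, but within about five days these fibroblasts become myofibroblast-like, release less Ca²⁺, and can lose measurable entry. She seeded about 60 cells/mm², and her controls had no entry for a knockout to reduce. She should keep the line and repeat above about 300 cells/mm². Place 10,000 pre-plated cells in an unspread 10 µL drop on dry glass, keep it humidified, add medium after 1–2 hours, and image the dense patch. This target rests on limited evidence, so confirm wild-type entry before comparing genotypes at matched density and age.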